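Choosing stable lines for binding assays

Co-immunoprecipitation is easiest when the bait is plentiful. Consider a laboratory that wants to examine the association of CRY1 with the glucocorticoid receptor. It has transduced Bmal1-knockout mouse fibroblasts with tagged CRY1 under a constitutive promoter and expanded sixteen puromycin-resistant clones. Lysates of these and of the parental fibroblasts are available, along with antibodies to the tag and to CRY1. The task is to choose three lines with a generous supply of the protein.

Before ranking clones by abundance, ask whether the introduced protein can turn down its own supply. In cells with an intact clock loop, CRY1 inhibits CLOCK-BMAL1, lowering both endogenous CRY1 and the PER proteins that protect it from degradation. A working clone may then contain less total CRY1 than its parent, so such clones must be judged by target repression.

These fibroblasts, however, lack BMAL1. The transcription that CRY1 would inhibit is already missing in parent and clones alike, and the transgene cannot remove endogenous CRY1 or PER by that route. The ordinary screen for increased protein is appropriate.

1. Harvest clones and parental cells at similar density and in the same culture format. Measure the protein concentration of each lysate.
2. Load equal amounts and probe for the tag. Discard clones without a product of the expected full length.
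3. Probe a matching blot for CRY1, including parental lysate on every gel and keeping exposures within the linear range. Check that the tag does not obscure the antibody's epitope.
4. Add the tagged and endogenous signals in each lane, and divide by that lane's total protein stain. Divide this value by the corresponding parental value to obtain the fold increase.
5. Repeat with independent lysates, and keep the three healthy clones with the highest reproducible levels of intact protein.
6. Freeze early stocks, and blot again after several passages to confirm that expression holds.

There is no reason to demand a fall in Dbp mRNA as a further test. Its expression depends heavily on BMAL1 and is already low in this host, so an unchanged value would say little about the transgene. The binding assay needs abundant, full-length bait, and the blots measure that directly.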